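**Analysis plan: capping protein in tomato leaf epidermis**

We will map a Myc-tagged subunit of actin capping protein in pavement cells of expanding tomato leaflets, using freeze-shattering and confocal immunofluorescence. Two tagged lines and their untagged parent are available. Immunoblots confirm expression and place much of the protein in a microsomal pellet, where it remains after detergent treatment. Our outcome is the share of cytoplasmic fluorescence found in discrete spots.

**Main risk.** Staying in a pellet does not guarantee retention during staining. ARP2/3, another actin-associated complex, withstands 1% Triton in microsomes yet can be extracted from aldehyde-fixed leaves. Similar loss would distort our outcome, so we will pilot prior crosslinking with MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester). Saponin has not been shown to replace it.

**Preparation.** Both baths will use room-temperature 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9, with MBS freshly added from dry DMSO.

1. Leaflets will spend 20 minutes in 400 µM MBS before meeting any aldehyde.
2. They will spend one hour in 200 µM MBS with 2% formaldehyde and 0.5% glutaraldehyde.
3. After washing and shattering, they will receive 0.1% Triton in PBS for one hour, glycine rinses, and antibodies against Myc and actin.

**Decision rules.** Support is limited to qualitative observations on ARP2/3, so we will image MBS-free and parental controls identically. Actin-negative cells will be excluded as probably unopened. Actin without Myc will suggest extraction. We will adopt MBS if it improves tag-specific signal.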